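Western blots with the antibody 6E10 are meant to detect amyloid-β and sort its assemblies by size. Yet mice making mutant human tau, and no human amyloid precursor, can give a band near 55 kDa, possibly tau itself. In mice making both, it could pass for a 56 kDa amyloid assembly. One position can have several occupants.

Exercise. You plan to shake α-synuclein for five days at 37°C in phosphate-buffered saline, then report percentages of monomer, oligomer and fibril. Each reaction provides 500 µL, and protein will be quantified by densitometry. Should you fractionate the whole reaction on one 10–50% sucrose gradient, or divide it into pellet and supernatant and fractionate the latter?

Solution. The first route identifies material solely by where it stops. Whatever travels with the expected species is then added to its total. The bottom layer corresponds to the ambiguous band, and any oligomers there would inflate the fibril figure.

Dense γ-synuclein oligomers can reach 50% sucrose alongside fibrils, yet resist pelleting in plain buffer. For α-synuclein this is a suspicion, which the second route tests. Spin at 100,000g for 30 minutes without sucrose, confirming that this clears preformed α-synuclein fibrils. Count the protein lost from the supernatant as fibril. Then run the supernatant on the gradient at 113,000g for four hours beside fresh monomer. Score everything deeper than monomer as oligomer, checking by electron microscopy that the bottom fraction lacks fibrils.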